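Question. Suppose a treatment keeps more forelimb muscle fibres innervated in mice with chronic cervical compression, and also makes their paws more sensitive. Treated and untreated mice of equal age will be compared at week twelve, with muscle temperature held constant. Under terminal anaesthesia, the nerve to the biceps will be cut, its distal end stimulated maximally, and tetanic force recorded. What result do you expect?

Model answer. Cooling under anaesthesia could distort force, but temperature is controlled.

The groups differ in an additional trait, which raises the possibility of a biased comparison. For that to happen, however, the trait needs a route into the measurement. On a walkway it has one: an awake mouse probably protects tender paws by shortening and widening its steps, and so can look weak despite better motor capacity.

Here that route is absent. The animal is unconscious, and cutting the nerve disconnects the muscle from both voluntary control and spinal reflexes. It cannot hold back.

With more innervated fibres, treated muscles should produce greater force, other things being equal. Compare the forces directly and read them as nerve-evoked strength, with no correction for pain.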